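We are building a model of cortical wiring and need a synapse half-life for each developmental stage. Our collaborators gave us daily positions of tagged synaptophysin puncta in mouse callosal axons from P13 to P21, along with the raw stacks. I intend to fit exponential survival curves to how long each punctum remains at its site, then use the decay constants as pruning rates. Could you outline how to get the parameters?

Fit the model to net punctum density, and drop the survival curves. Young puncta change position, split and merge on a scale of minutes, so a vacated site need not mean a pruned terminal. Your half-lives would come out too short, probably most severely at early stages, building a spurious maturation effect into the simulation. Restricting the fit to large puncta would still include movers.

Count within a constant volume using one set of detection parameters, leaving out days with regrown bone or changed punctum brightness. Each field then supplies D = count/volume and a percentage change of 100 × (D₂ − D₁)/D₁. Treat fields as nested within mice. These values constrain only formation minus elimination, so run the model across a range of pruning rates and state that half-life is undetermined.

Ask your collaborators for stacks every half minute, for up to 30 minutes per stage. Tracks from those can supply separate movement, splitting and merging parameters. Extrapolating them to whole days is uncertain, and puncta without a postsynaptic label are not confirmed synapses.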